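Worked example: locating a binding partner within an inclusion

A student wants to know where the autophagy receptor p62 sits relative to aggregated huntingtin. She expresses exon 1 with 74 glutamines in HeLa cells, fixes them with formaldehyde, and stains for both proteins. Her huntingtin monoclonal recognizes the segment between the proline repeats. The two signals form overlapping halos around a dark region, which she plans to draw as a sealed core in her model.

The drawing must wait for a second huntingtin epitope. Antibodies to this segment tend to produce halos even on inclusions whose interiors other clones can label. The p62 halo does not demonstrate a seal either, since p62 might simply reside at the surface.

She should stain fresh coverslips with her original antibody plus one against the pure proline repeats, choosing different host species and including untransfected cells. Retrieval is withheld so that existing differences are preserved. Several repeat clones are worth testing, as some label long-glutamine inclusions poorly. For every inclusion that either antibody reveals, she then measures both signals along a diameter and calls each ringed, filled or unlabeled.

Repeat staining inside the original halo would mean that antibody can reach the supposedly sealed region. Her model should then show zones of differing epitope availability, whose molecular basis is unknown. Halos with every clone would leave restricted entry, concealed epitopes and missing epitopes as candidates. Fusing huntingtin to GFP would not settle the question of entry, because GFP fluoresces whether or not antibodies get in.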